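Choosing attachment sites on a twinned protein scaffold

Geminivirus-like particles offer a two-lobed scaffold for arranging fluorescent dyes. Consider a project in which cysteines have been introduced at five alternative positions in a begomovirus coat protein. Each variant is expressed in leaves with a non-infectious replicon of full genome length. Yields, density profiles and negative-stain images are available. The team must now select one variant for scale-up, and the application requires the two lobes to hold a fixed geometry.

A quick ranking by the yield of paired particles could select a variant that makes no fused scaffold at all. A true geminate contains 110 subunits in two joined shells, each lacking a pentamer where they meet. When a substitution spoils that joint, full-length DNA can still support abundant doubles. These are two distinct isometric shells, probably linked by DNA, and they appear to come apart readily. Gradients will not expose them, because buoyant density depends chiefly on the proportions of protein and DNA.

The selection should therefore rest on the junction.

1. Include wild type in the same expression system at each DNA length. Use replicons that supply no coat protein, and purify every sample identically.

2. Define the classes on wild-type images, then score coded samples. A geminate (G) shows a straight dividing line across its full width. A double (D) shows two rounded outlines without it. Record singles (I) and ambiguous objects separately.

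3. Calculate G/(G + D + I) for overall assembly and G/(G + D) for the share of pairs that are fused. If n particles include no geminates, quote 3/n as the approximate 95% upper limit.

4. Where the boundary is indistinct, compare two-dimensional class averages with a known geminate structure. Elongated particles tend to lie flat in stain, so confirmation in three dimensions may require cryo-EM.

5. Retest candidates with half-length DNA. Expect somewhat under half of wild-type begomovirus particles to be geminate. A variant giving only singles is suspect if the control makes geminates. This test may not transfer to other genera.

Advance variants that make true geminates at about the wild-type frequency, and only then compare yield and labelling. Reject those giving only doubles and singles. The scheme is unvalidated and draws on limited qualitative evidence, so confirm the chosen variant's junction in a fresh preparation before scaling up.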